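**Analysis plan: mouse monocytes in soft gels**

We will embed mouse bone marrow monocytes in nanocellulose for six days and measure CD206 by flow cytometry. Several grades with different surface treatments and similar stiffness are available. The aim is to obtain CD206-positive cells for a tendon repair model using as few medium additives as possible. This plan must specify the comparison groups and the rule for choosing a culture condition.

Test phosphorylated gel without cytokines as the lead candidate, alongside plastic with and without mouse M-CSF plus IL-4. Treating the grades as equivalent inert supports would overlook the main variable. With human blood monocytes in serum-free medium, phosphorylated gel makes most cells CD206-positive, comparably to cytokines on plastic. Carboxylated and sulfated gels appear weaker, and unmodified gel offers no gain over plastic.

We will split cells from each of about three mice across all conditions, using serum-free medium containing heparin. On day six, we will release embedded cells with 5 mg/mL cellulase for one hour at 37 °C. Live-cell yield and CD206 will be compared within each animal, since a high percentage among few survivors would be useless.

Is the gel certain to work here? No. Its effect is known for human cells, and whether mouse cells respond is an open question.

We will adopt it, calling the cells M2-like, only if it supplies enough live cells, clearly exceeds untreated plastic and approaches the cytokine group. Otherwise, we will retain the cytokines.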